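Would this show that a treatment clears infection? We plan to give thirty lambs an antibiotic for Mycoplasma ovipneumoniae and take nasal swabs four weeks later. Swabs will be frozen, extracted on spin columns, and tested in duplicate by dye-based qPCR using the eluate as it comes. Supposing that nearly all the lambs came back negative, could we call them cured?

Best answer: Your claim would rest on a missing signal from a dirty specimen. Extraction can bring along substances that hamper the detection reaction, so a blank may mean either that nothing was there or that the reaction couldn't proceed. People testing cat faeces for parasites meet this: DNA from a magnetic-bead kit can retain enough inhibitors to hide an infection.

Your equivalent of the faeces is the mucus and debris in a lamb's nose. Any suppression will flatter the antibiotic, and duplicates will share the error. So no, you couldn't call them cured.

Sheep nasal extracts can inhibit qPCR badly even after a column, to the point that a 1:10 dilution gives several times as many positives. Test all of them neat and diluted, especially the neat negatives, and count either well if the melt peak is right. Dilution should cost about 3.3 cycles; a clearly smaller delay indicates inhibition.

Diluted nasal samples can still miss most carriers, however. For a clearance claim, swab the nasopharynx before and after treatment. You'll get more target with less background DNA and less inhibition, and should still run both dilutions.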